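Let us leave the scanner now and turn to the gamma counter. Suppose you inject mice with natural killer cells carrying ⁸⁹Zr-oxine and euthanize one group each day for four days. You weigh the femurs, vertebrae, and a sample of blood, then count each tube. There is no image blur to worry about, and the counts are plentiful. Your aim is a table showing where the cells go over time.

The counter measures zirconium wherever it ends up, including metal that dead cells have spilled into blood and bone. Your table would therefore exaggerate both. Injecting lysed cells demonstrates this, but cannot prevent it. Instead, flush out the spilled metal with deferoxamine: 50 mg/kg into muscle, beginning thirty minutes ahead of the cells and continuing three times daily until tissue collection. Start early, because bone gives zirconium back poorly. Most false signal disappears, and living cells seem to stay labeled. With gallium-68, choose oral deferiprone instead.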